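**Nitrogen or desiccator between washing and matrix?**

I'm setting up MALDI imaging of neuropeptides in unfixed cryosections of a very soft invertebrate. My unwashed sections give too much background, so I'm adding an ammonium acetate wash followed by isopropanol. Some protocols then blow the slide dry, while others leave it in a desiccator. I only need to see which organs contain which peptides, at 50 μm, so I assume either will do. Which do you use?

**Best answer:** Either can crack fragile tissue badly enough to matter at 50 μm. The likely culprit is surface tension, which slower evaporation won't remove. Borrow a critical point dryer from an electron microscopy facility. Load the slide wet, under isopropanol, exchange into liquid CO₂, hold above 31 °C and 1200 psi for 4 min, and depressurize slowly while warm. This minimizes cracking and leaves neuropeptides mappable. Evidence is qualitative and limited to planarians, so compare methods on adjacent sections. If yours survive ordinary drying, skip the extra step.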